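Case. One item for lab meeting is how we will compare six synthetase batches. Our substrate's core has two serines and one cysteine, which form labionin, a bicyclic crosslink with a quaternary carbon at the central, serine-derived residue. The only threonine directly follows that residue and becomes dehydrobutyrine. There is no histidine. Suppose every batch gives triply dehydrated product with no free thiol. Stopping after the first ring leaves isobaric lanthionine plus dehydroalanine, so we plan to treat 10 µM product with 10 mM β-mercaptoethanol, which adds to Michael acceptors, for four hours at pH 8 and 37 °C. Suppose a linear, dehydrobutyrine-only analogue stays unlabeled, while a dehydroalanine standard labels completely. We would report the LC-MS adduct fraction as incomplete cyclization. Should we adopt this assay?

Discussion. The assay works only if the one-ring intermediate takes up thiol and the finished bicycle does not, so each half needs examining.

The intermediate retains a dehydroalanine, and your standard labels completely under these conditions. A neighboring ring might slow addition, but with a thousandfold excess of reagent for four hours, missed intermediate is not my main concern. Incomplete dehydration and mixed disulfides are unlikely explanations for a signal, since every batch is triply dehydrated with no free thiol. Nor is there histidine to consume the dehydroalanine through a competing crosslink.

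Could finished labionin reopen and label? That would require breaking a carbon-carbon bond or eliminating the thioether, and neither seems likely at pH 8, particularly as the central residue has no alpha hydrogen.

That leaves dehydrobutyrine, which both products contain. Your linear analogue shows that it is unreactive in a flexible chain, where its methyl group and electron donation from its nitrogen both discourage addition. In your product, however, it follows the central residue, which in the usual labionin arrangement puts it inside the thioether ring, directly beside the quaternary junction. Crowding there might shield it. But the constraint could also twist its nitrogen out of conjugation with the alkene, or create strain that addition relieves, making it a much better Michael acceptor. The linear control cannot test either effect.

If that happens, correctly cyclized product gains the same 78 Da as the intermediate, and your best batch could appear badly incomplete. Even the ranking could be lost. This is a structural inference, and I cannot say that it will occur, but it is plausible enough that I would not trust the adduct fraction yet.

I recommend holding off on adoption until you have run the exact labeling protocol on this same peptide in its bicyclic form, purified and independently confirmed by NMR. If it stays unlabeled, use the assay for all six batches. If it labels, the adduct fraction cannot be reported as incomplete cyclization.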